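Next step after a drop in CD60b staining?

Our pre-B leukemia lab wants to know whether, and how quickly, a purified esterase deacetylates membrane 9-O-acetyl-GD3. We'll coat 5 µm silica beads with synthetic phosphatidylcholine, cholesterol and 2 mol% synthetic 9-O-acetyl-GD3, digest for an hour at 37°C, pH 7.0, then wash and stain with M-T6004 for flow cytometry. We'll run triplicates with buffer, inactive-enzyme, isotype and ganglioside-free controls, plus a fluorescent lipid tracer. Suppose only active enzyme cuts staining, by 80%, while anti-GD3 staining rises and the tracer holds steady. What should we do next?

It depends on whether anything besides deacetylation could produce that pattern. A purified enzyme can carry traces of lipase or detergent, and stripping the silica would certainly reduce staining. However, the tracer stays put and anti-GD3 staining rises, which argues against losing either the bilayer or the ganglioside. A contaminating sialidase would destroy the GD3 epitope too, and protein simply covering the surface should also interfere in the inactive-enzyme sample.

The substrate itself is somewhat fragile, since sialic acid O-acetyl groups can migrate or hydrolyze. Both processes are slow over an hour at pH 7.0, though, and your buffer control has the same exposure. M-T6004 can also recognize related O-acetylated disialyl structures, which would complicate an experiment on leukemia cells. Your beads contain one synthetic ganglioside and no glycoproteins, so there is no plausible alternative antigen. Loss of that signal with a gain in GD3 is convincing evidence of the intended reaction, and I would not hold things up for mass spectrometry.

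That leaves how quickly it happens. One endpoint cannot tell you whether the reaction was still running or finished in five minutes. Nor does 80% less fluorescence necessarily mean 80% conversion, because multivalent antibody binding depends on antigen density. Lipid facing the silica matters less, as it is hidden from both enzyme and antibody, and the exposed leaflet is the one you care about.

Go straight to a time course on the same beads, sampling at perhaps 0, 2, 5, 10, 20, 40 and 60 minutes with your present enzyme concentration and a fivefold dilution. Stop each aliquot promptly by cold dilution and washing, then stain them together. Alongside, run beads made with known ratios of 9-O-acetyl-GD3 to GD3, totaling 2 mol%, to translate fluorescence into fraction converted. Report the initial rate and half-time at each enzyme concentration. With the result you describe, I would be quite sure that the esterase works on membrane-bound substrate, and ready to measure its speed.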